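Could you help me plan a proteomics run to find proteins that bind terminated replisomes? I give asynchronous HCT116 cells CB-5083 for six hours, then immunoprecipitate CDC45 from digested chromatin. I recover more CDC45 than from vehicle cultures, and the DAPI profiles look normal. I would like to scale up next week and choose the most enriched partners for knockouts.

First test whether cells already replicating advance during treatment. Mark them with 10 µM EdU for 25 minutes, wash, and only then add CB-5083 or vehicle. Measure DNA in undivided marked cells immediately and after three and six hours, comparing their movement towards 4N.

Your DAPI profiles could look normal with every phase nearly halted. You would then purify stalled replisomes alongside terminated ones and choose the wrong knockouts. Scale up if both cohorts advance together and synthesis is normal. Otherwise, try LRR1 depletion to generate your material.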